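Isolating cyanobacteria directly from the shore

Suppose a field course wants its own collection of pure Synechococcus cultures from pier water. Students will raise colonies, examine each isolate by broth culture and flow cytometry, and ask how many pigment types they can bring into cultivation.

An isolated pour-plate colony often harbors heterotrophs. Growth on filters purifies some cultured strains and also yields colonies from coastal water, though these still require screening.

Prefilter the sample at 0.8 µm. Rest a 0.2 µm polyethersulfone membrane on 0.3% Pro99 agarose supplemented with 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 Henriciella helpers/mL. Spot 10 µL portions of serial dilutions, dry fully, and incubate sealed for four to six weeks. Pick from the greatest dilution showing colonies. Retain isolates that pass both broth and DNA-stained cytometry, and replate the remainder.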